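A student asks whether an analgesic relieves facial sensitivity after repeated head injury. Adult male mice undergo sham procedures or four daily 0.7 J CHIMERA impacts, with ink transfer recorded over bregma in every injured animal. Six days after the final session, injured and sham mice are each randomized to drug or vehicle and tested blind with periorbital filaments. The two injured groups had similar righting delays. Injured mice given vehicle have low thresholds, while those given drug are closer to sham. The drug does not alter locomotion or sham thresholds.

Question 1. When can mice with equal impact doses and similar righting delays differ in facial sensitivity even without treatment?

Answer. This can happen when they are struck in different places. Impacts over bregma can cause allodynia, while those about 5 mm farther forward can leave thresholds near sham despite a similar loss of consciousness. A group struck too far forward could therefore appear to have been successfully treated.

Question 2. Could that account for this student's observations?

Answer. No. The ink records place all impacts over bregma, so both injured groups were struck at the same site. The low thresholds under vehicle also show that the procedure produced allodynia. The ordinary treatment comparison is appropriate.

Question 3. How should the student analyze and interpret the data?

Answer. She should fit threshold against injury, treatment and their interaction, using the mouse as the unit. She should then report the drug minus vehicle difference among injured mice, with a confidence interval. An interval lying above zero supports relief of periorbital allodynia in these males at the dose and time tested.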